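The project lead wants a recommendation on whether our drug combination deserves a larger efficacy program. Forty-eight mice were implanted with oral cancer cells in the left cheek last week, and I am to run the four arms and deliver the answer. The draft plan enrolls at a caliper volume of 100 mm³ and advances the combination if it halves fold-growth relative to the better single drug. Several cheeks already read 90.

The recommendation hangs on a ratio, so I have to trust its denominator, and I don't. Calipers span cheek muscle along with whatever grows inside it, and those mice reading 90 may have almost no tumor. Blinded duplicates would carry the same bias. Large tumors tend to read low as well, so fold-growth could be understated severalfold. We might discard a useful combination, or favor an arm that happened to receive nearly empty cheeks.

I need images before allocation, and I will proceed in this order.

1. I will scan five mice at a time by cone-beam CT, with 0.2 mm voxels and no contrast.
2. Since tumor blends into soft tissue, I will segment automatically by symmetry. The program must threshold teeth and bone for landmarks, straighten the head, and register it to its mirror image. It then subtracts the healthy side, filters the excess-thickness map, and sums the volume, correcting for voxels resized by warping.
3. I will examine overlays, confirm that tumors remain one-sided, and rescan repositioned mice to estimate error.
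4. I will have tumor-free cheeks measured blind by CT and calipers to locate both floors.
5. I will set a fresh entry size above the CT floor, accept a later start, and randomize within blocks of four similar volumes.
6. I will keep scanning and calculate fold-growth only between images, from baselines well above rescan error.
7. I will plot caliper minus CT volume against size throughout, since one day's agreement may not last.

If scanning proves impossible, I will randomize on a fixed day after implantation, exclude nobody for a small reading, and hide treatment and previous values from the measurer. The decision rule then becomes later absolute volume or time to a large threshold.

My report should say that this fallback is untested, that the evidence for CT is narrow, and that repeatable volumes are not necessarily accurate ones.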